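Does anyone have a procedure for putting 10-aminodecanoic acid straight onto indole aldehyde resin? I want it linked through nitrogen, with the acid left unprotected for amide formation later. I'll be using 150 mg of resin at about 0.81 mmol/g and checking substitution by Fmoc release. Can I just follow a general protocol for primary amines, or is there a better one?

Make the imine over a large excess of molecular sieves, using acetic acid/methanol as the solvent. General protocols tend to use dichloromethane or THF, in which your compound is poorly soluble. Changing the solvent solves that, and protonation by the acid doesn't stop the loading. The trap is keeping trimethyl orthoformate as the drying agent because sieves are vulnerable to acid. Expect only around a third as much bound amino acid if you do.

1. Dissolve 455 mg of your amino acid (2.43 mmol, twenty equivalents) in 7.5 mL of glacial acetic acid. Wait until no solid is left.
2. Place the resin, 5 g of 3 Å sieves and 5 mL of anhydrous methanol in a roomy tube, then add the solution.
3. Shake horizontally for 18 hours, holding the temperature at 37 °C.
4. Pour the resin suspension into a fresh tube, leaving the sieves behind. Let it settle and rinse the sieves with the supernatant to pick up the beads caught between them.
5. Move to a fume hood and vent the tube. The next step gives off hydrogen and can produce HCN.
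6. Add 229 mg of NaBH3CN in 2.5 mL of anhydrous methanol, and leave it stirring at room temperature for 18 hours.
7. Filter and keep washing with methanol until the sieve dust is gone. Filtrate and washes belong in cyanide waste.
8. Fmoc-protect a portion, wash and dry it, and determine release per gram with unloaded resin as your blank.

Nobody knows why sieves come out ahead. They might be acting as a base and liberating amine, but that is only a guess. The amounts, solvent ratio and early sieve removal all work, although they haven't been shown to be the best possible.

You can skip a side-by-side test, because this is established for C4–C16 ω-amino acids on your resin at your scale. Run it as written.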